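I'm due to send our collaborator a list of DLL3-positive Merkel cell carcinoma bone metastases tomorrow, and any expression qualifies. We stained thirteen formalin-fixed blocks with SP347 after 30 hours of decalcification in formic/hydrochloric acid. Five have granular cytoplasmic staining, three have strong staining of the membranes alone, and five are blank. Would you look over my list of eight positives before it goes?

Send the five with granular cytoplasmic staining, which is the expected pattern, and hold the three membranous-only blocks as "indeterminate, possible decalcification artefact". Thirty hours in that acid can make DLL3-negative cells stain at the membrane, so even strong staining doesn't establish expression. Acid also erases real signal, so those three aren't proven negative, and the blanks deserve caution too. Request undecalcified or validated, gently decalcified tumour, preferably from the same lesions, and stain that. The supporting evidence is limited to cell lines, enough to withhold a call but not to say how often it would be wrong.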